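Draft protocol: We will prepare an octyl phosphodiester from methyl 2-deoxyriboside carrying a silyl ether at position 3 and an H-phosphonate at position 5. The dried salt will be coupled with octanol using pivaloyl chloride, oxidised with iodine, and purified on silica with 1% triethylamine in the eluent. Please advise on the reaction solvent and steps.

Comments: Acidic silica might threaten this glycoside, but the triethylamine covers that.

Any solvent will vastly outnumber the activated sugar, amplifying whatever reactivity it has. Pyridine, the usual choice, can convert reactive silylated sugars into N-glycosyl pyridinium salts by displacing activated phosphorus. That requires the phosphorus group to sit on the anomeric carbon, where the ring oxygen assists its departure. Yours is at position 5, and the anomeric carbon carries a methoxy group, so the standard method applies.

1. Dissolve the salt and octanol in dry pyridine.
2. Add pivaloyl chloride and couple for the customary few minutes.
3. Oxidise with iodine in pyridine/water.
4. Quench with thiosulfate, extract and purify as drafted.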